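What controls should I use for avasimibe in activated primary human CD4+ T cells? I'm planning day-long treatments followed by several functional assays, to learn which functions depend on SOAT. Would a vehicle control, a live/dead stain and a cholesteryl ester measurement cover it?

Those show that the drug lowers esters without killing the cells, but they miss its second action. At a non-toxic dose, avasimibe suppresses glucosylceramide synthase (GCS) in exactly your cells. Expect a steep loss of plasma membrane hexosylceramide after a day, plus a gain in ceramide. Either could affect your assays.

Add two arms from the outset. One is pactimibe, a SOAT inhibitor that causes no detectable GCS suppression in these cells. Titrate it to remove as much ester as avasimibe while keeping the cells healthy. The other is eliglustat or a GCS knockout. Don't rely on PDMP for this, because in some cell lines it also reduces ceramide kinase activity and causes lysosomal cholesterol buildup.

Run everything together, and measure membrane hexosylceramide and ceramide alongside esters. Then judge each function separately. When only the GCS arm mimics avasimibe, favour GCS. When both arms do, allow for both pathways. Assign a function to SOAT when only pactimibe mimics it and leaves both sphingolipids at vehicle levels.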